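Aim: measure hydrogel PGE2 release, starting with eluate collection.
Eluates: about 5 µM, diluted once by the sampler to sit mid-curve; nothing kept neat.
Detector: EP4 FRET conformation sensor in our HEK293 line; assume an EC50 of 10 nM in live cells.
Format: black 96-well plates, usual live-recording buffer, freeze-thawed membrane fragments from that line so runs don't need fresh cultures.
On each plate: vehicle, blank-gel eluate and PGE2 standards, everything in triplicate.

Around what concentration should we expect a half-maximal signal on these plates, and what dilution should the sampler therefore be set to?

PGE2 leaves the gel at about 5 µM, passes through the sampler, waits in diluted form and finally meets the receptor. If the live-cell EC50 carried over, reaching 10 nM would require a 500-fold dilution overall, including any dilution on addition to the well.

Losses before the well should be modest. PGE2 is soluble at these concentrations, and its dehydration to PGA2 is slow in cold, near-neutral buffer. Other material leaching from the gel is diluted equally, and the blank-gel eluate would reveal its effect on fluorescence.

In the well, binding could deplete free ligand. However, 100 µL at 10 nM contains 1 pmol, whereas an illustrative 10 µg of membrane at 5 pmol/mg offers only 0.05 pmol of receptor. Depletion would matter mainly with heavy membrane loading or much tighter binding. Receptors sealed inside vesicles would chiefly reduce the signal amplitude.

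The uncertain step is the conversion of free PGE2 into a conformational change. The buffer is unchanged, but broken cells have lost their membrane potential, sodium gradient and GTP, all of which can influence agonist affinity at G protein-coupled receptors. Without GTP, any coupled G protein can hold the receptor in a high-affinity state, while sodium reaching both membrane faces could favour the inactive state. The net shift for this sensor cannot be calculated from the live-cell value, and a severalfold change is a real risk.

The signal is then converted to concentration using the standards. These correct for a shifted curve only while samples remain on its slope. If the midpoint were 100 nM, samples diluted to 10 nM would sit near baseline, with no neat eluate left to repeat them. Because collection comes first, that discovery would arrive too late.

Thus 10 nM and 500-fold are only provisional. Before collecting, run one broad PGE2 standard curve on the thawed fragments at the intended loading. Set the overall dilution to 5,000 divided by the measured EC50 in nanomolar: 500-fold for 10 nM, 50-fold for 100 nM, or 2,500-fold for 2 nM.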